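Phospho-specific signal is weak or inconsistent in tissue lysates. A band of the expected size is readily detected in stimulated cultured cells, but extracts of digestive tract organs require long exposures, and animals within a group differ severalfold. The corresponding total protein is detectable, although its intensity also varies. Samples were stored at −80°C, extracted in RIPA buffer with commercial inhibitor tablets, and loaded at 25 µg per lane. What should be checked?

Check collection and extraction first. Digestive tissues are rich in proteases and phosphatases, and variable total protein suggests degradation on top of phosphate loss. The cell control shows that detection works.

- Slow handling is the likeliest cause. Take these organs first, rinse in ice-cold buffer with inhibitors, and snap freeze within a minute or two. Pulverize frozen, without letting tissue thaw before lysis.
- Inhibition may be inadequate, as many tablets cover only proteases. Include 50 mM sodium fluoride, 1 mM activated orthovanadate, 10 mM beta-glycerophosphate and fresh 1 mM PMSF.
- The animals may really differ. Standardize feeding, time of day, anesthesia and sampled region.
- Basal phosphorylation may simply be low. Include tissue from a stimulated animal, and block with 5% BSA in TBST.
- Scraping small intestinal mucosa, even quickly, can leave fragile membrane proteins degraded, probably by mixing ruptured cells with digestive proteases. If you scrape, try washing fresh intestine and shaking villi loose after 30 minutes in cold PBS with 2 mM EDTA and inhibitors. Phosphorylation may drift meanwhile, so compare both signals against scrapes before switching.

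The quickest test is to split powder from one frozen sample between your current RIPA and 2% SDS buffer at 95°C for five to ten minutes, followed by sonication. Blot for phospho and total protein, with a total protein stain. If hot SDS rescues the signal, adopt it. If not, compare freshly collected, immediately frozen tissue, since losses before freezing cannot be recovered.

For stubborn samples, especially pancreas, homogenize directly in cold 10% TCA in acetone. If the protein is intact but the signal stays faint, immunoprecipitate it first. Report phospho relative to total only once degradation is controlled.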